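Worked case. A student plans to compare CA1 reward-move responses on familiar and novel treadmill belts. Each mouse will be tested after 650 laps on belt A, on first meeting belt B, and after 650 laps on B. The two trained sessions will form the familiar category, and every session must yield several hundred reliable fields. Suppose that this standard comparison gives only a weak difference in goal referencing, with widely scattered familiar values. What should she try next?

Too few cells is the usual explanation for noisy fractions, but several hundred fields keep that sampling error to a few percentage points. More telling is that one category holds observations from different stages of a subject's career. If passing through those stages changes the subject, the average blends two states, and their separation is counted as noise.

Her familiar category combines a first environment with a second. Should trained B resemble novel B, pooling will raise the familiar mean and widen its spread. She might conclude that experience hardly affects referencing when it has changed it considerably.

This is a real possibility, because place cells can turn predominantly goal-referenced on a second belt and remain so with equal practice. It is not a settled rule: few animals support it, and other setups give different results for reasons not understood. Her own sessions can provide the check.

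She should split the data into trained A, novel B and trained B, and plot the goal-referenced, space-referenced and intermediate fractions for every mouse. If trained B falls back toward A, novelty is supported. If both B sessions stand above A, history is the better candidate. A later return to A cannot substitute for the original baseline, since the mouse would by then know both belts.

Before assigning a persistent rise to belt order, she should add mice that begin on B, along with controls given three equally spaced reward moves on a single belt. Whatever the outcome, she should drop the combined familiar category and report first and second belts separately.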